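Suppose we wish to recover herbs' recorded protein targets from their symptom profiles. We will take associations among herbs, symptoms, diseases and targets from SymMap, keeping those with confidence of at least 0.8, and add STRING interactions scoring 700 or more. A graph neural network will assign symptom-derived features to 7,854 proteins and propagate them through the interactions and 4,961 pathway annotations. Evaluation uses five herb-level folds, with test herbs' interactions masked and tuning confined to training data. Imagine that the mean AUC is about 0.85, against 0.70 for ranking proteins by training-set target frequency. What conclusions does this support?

Consider what one protein receives when a held-out herb is presented. Its interaction partners and pathways stay fixed, while its symptom-derived input changes with the herb. Its recorded link to that herb is masked, so it cannot simply read off the answer.

It could still score highly because it is a target of almost every herb. That shortcut can be large in these databases, but the frequency baseline measures it directly at 0.70. Network connectivity might add a little, yet is unlikely to supply another 0.15, because training frequency already captures most of what makes a protein a generally likely target.

The protein might also have appeared in training with a closely related herb. Such resemblance is largely legitimate predictive information. Near-duplicates would have to be widespread to explain the whole gain, and nothing given suggests that.

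The result therefore supports the intended conclusion: the model recovers recorded targets of held-out SymMap herbs substantially better than target popularity does, most plausibly by using their symptom profiles together with the graph. It does not apportion the gain among the model's components or demonstrate physical binding or therapeutic mechanism, but it is sound evidence for the stated recovery task.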